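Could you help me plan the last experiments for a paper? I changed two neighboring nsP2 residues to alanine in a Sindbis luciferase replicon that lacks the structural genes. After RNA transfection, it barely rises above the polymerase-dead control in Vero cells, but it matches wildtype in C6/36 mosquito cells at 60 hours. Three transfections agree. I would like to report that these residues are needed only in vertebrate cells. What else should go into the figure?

Luciferase reports whichever genome replicates, and that may differ from the one you transfected. The polymerase makes errors, so rare revertants can take over within two or three days without spreading between cells. Repeats can reproduce that selection, and the dead control cannot reveal it. How often this happens is unknown, so sequence your C6/36 RNA before making the claim.

Save some input transcript, and collect RNA with reporter readings at 4, 12, 24, 48 and 72 hours. Remove template DNA and amplify across both codons by RT-PCR, including a reaction without reverse transcriptase. Confirm that replicon RNA clearly exceeds the dead control, since leftover input can hide revertants.

At each altered base, divide the wildtype peak height by the summed peak heights. If that fraction climbs, the substitutions are costly in mosquito cells too, and your readings do not measure mutant fitness. Repeat from a freshly verified clone, because contamination looks similar.

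If the alanines persist, sequence the whole replicon for compensatory changes. Claim tolerance only with stable sequence and early kinetics matching wildtype.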